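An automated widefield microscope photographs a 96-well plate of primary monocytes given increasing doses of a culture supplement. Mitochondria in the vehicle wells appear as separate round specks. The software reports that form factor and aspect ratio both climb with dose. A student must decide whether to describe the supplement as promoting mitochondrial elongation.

Measure mitochondrial size by an independent method before giving the supplement that description.

**Question 1. Why is the dose response insufficient?**

Form factor equals perimeter²/(4π × area). Round specks lie near the lower limit of 1, so they score higher whether they lengthen or begin to divide. For example, two equal circles in contact score 2 when outlined as one object. Widefield blur can conceal the constriction between them, and the pair also has a high aspect ratio. More budding at higher doses could therefore produce both trends.

**Question 2. What should the student do?**

First, verify that vehicle wells score close to 1. Next, view the original images behind the highest scores, distinguishing smooth tubules from buds, dumbbells and clumps where possible.

Then make the measurement that matters most. Prepare vehicle and treated cells from several donors for transmission electron microscopy, matching the plate's exposure time. For each condition examined, start with about 100–150 mitochondrial profiles and record their greatest edge-to-edge distance, called the maximum Feret diameter. Examine entire distributions along with donor averages, because the cutting angle varies from one mitochondrion to the next.

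Finally, check the related biology. Loss of membrane potential, mitochondria enclosed in autophagic vacuoles, increased autophagic flux and reduced mitochondrial DNA copy number would favor fragmentation linked to mitophagy.

**Question 3. What can be reported in each case?**

Longer profiles together with unbroken tubules justify reporting elongation. Smaller profiles make the same rising scores consistent with fragmentation. With only the plate images, the student can report reduced circularity and should name both explanations. Rates of fusion or fission cannot be obtained from still pictures.

The student should not assume fragmentation either. Direct evidence that budding drives such increases is thin, and following individual mitochondria in live cells is the way to check it.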